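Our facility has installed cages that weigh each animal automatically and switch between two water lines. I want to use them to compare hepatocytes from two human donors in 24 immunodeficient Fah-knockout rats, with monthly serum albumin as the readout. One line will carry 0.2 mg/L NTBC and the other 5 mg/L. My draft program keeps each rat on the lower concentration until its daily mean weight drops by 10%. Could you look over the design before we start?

A donor ranking from that program could mostly reflect which hosts survived and how long each was injured. In these rats, weight does not reliably reflect ALT and AST, however precisely you measure it. Nor does 0.2 mg/L make waiting safe, since rats left on it typically die in about three weeks. Drive the valves by date.

1. Establish the settings in a few untransplanted rats. The low line should cause substantial injury while extending survival. Expect 0.05 mg/L to behave like plain water and 0.5 mg/L to be too mild.
2. Select the longest repeatable low phase from survival, liver enzymes and fibrosis. Be cautious above seven days, because nine can kill around half within six weeks. Verify that cycling raises Ki67 to roughly 3% of hepatocytes and that retrorsine brings it down.
3. Keep recipients on the 5 mg/L line, and inject 30 mg/kg retrorsine intraperitoneally 14 days before transplantation to arrest host hepatocytes.
4. Seven days before transplantation, start a loop of **7 days on 0.2 mg/L and 4 days on 5 mg/L**, adjusted only if your calibration requires it.
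5. Randomize rats between donors and give each 2.5 million cells via the portal vein. Run the same loop in both arms until the end, and post the dates so staff can verify each switch.
6. Keep the scales as an alarm. Falling weight or clinical signs should prompt early rescue or a humane endpoint, but no reading should ever postpone the return to 5 mg/L.
7. Compare human albumin over time, and confirm with the human-marker-positive fraction in whole sections of three lobes.

Allow about seven months for good grafts to approach a third of the liver, and expect an occasional one to plateau. The evidence is modest, and weight-triggered cycling at a low dose is untested, so I cannot say how much the timer alone gains you. Your pilot's paired weights and enzymes will show how much warning the scales give.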